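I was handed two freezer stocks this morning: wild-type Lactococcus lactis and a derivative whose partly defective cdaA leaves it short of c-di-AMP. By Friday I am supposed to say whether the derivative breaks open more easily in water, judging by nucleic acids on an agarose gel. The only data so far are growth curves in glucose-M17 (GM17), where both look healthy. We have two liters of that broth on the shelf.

My first instinct is to use GM17 throughout, since the mutant likes it. But cells raised in GM17 or heart infusion can hold together in water, and I could end up with two blank lanes from strains that really differ. Adding salt to be gentle would cause the same trouble, because its protection survives washing. Presumably the cells arrive at the shock with a turgor set during growth. The last culture is therefore my main decision.

I will use GM17 only for streaks and static starters at 30°C. For the test cultures I need glucose-yeast extract broth (GY), with 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4 per liter, and no NaCl. A 1:100 inoculum will limit carryover. Four extra mutant tubes get 0.05, 0.1, 0.15 and 0.2 M NaCl, purely to show rescue. Should plain GY fail to support the mutant, both strains get the least salt that lets it grow.

At an OD600 near 0.5, I will spin down 1.5 mL for 3 minutes at 12,000 × g. I will wash first in 0.1 M K2HPO4, brought to pH 6.5 with phosphoric acid and containing 10 mM MgSO4, then in a tenfold dilution of it, with 1-minute spins. Each pellet goes into 100 µL of pure water and, within a minute, back into the centrifuge for 3 minutes at 17,000 × g. I will load 20 µL of supernatant.

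I expect brighter genomic DNA and rRNA from the mutant, fading with salt. If everything is blank, I will look for early lysis in the washes and try another broth before calling the strains alike. The support for this is qualitative and comes from very few mutants, so I should pilot mine in GM17 and GY tomorrow. I will not promise a fold difference for Friday.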